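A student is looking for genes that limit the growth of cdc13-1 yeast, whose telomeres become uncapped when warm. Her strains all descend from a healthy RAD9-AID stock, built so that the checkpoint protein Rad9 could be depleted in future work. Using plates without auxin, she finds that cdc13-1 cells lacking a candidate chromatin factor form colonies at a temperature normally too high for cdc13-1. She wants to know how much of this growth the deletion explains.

**Question 1. Why is the usual cdc13-1 temperature limit an unsafe baseline?**

It describes cells with native Rad9. An uninduced degron can remove most of a protein, even without TIR1. Cells with capped telomeres would hardly miss Rad9, but cdc13-1 cells could escape arrest. Neither the healthy stock nor the presence of the tag in every strain rules this out.

**Question 2. What should she measure?**

She should score the fraction of cells forming colonies at that temperature for the wild type, each single mutant and the double, all with and without the tag. Tagged cdc13-1 and the untagged double come first. She should also compare tagged and native Rad9 levels in stage-matched, uninduced cells, using anti-Rad9 so that both forms are detected.

**Question 3. How does she assign the rescue?**

The deletion's effect is the double mutant's fraction minus the cdc13-1 fraction, calculated separately for each background across independent cultures. A gain in untagged cells supports the deletion. If tagged cdc13-1 already outgrows untagged cdc13-1, the tag suppresses. If only the tagged double is rescued, the two changes act jointly.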